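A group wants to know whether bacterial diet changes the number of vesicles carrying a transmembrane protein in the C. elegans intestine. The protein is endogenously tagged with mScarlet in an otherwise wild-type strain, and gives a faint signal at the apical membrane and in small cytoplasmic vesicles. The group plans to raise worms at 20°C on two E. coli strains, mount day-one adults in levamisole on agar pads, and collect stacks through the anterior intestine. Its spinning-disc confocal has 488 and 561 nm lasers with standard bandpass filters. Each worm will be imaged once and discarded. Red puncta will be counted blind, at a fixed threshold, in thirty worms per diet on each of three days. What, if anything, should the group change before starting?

The signal is faint, the objects are small puncta, and the tissue is adult intestine, so I first want to know what else would pass a fixed red threshold.

Levamisole contracts muscle, and prolonged mounting can stress a worm, but both diets get the same brief treatment. Imaging each animal once removes cumulative bleaching. Endogenous tagging avoids overexpression artefacts, and although mScarlet can persist in acidic compartments after its partner is degraded, that mainly limits what kind of vesicle can be claimed. Blind counting over three days is reasonable, provided day is retained in the analysis.

The bacteria do more than deliver calories. They can glow faintly in the lumen, which is easy to exclude by position. They also alter metabolism, and with it the intestine's lysosome-related gut granules. A wild-type background has these in abundance, and they are punctate and autofluoresce across a broad range. They are brighter under blue excitation, but their red emission could easily rival a weak endogenous tag.

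That worries me because diet could change granule number or brightness without changing a single tagged vesicle. A fixed threshold would convert brighter granules into more counts, and blinding and replication would faithfully reproduce the error. Size alone won't rescue this, since small granules overlap with vesicles.

A mutant lacking gut granules would remove the background, but it would also disturb endolysosomal trafficking, which is too close to the question. The otherwise idle 488 nm laser offers a simpler route. Granules should appear in both green and red, whereas mScarlet should be essentially red only.

I would keep the design and add a green image at every plane, taken just after the red, excluding puncta with the granules' green-to-red ratio before counting. As the one check, I would first image untagged worms on both diets at identical settings, to fix that rule and the threshold and confirm that almost no puncta survive them. I am fairly sure autofluorescence will contaminate uncorrected counts. Whether it differs between these diets is only a risk, but it could manufacture the entire result.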